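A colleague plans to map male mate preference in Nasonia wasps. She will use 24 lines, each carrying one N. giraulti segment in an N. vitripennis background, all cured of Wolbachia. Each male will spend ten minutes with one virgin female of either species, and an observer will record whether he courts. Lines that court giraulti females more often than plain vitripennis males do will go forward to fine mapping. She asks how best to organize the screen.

Run a small pilot before committing to the test females. A segment can shift a male's preference while leaving him unwilling to court the donor species, and your criterion would score him as unchanged. This happens in Drosophila hybrid males with a simulans X and one piece of the melanogaster X. They reject melanogaster females, yet an occasional line courts F1 hybrid females more often than simulans females. In your wasps it is a risk to check, as follows.

1. Breed F1 females. On the same days, test segment-free males and a few carrier lines with giraulti, F1 and vitripennis females. Take the giraulti females from the F1's parent strain, so that strain differences do not confuse the comparison.

2. Choose the targets. If males court giraulti females appreciably, keep them. If they court neither giraulti nor F1 females, the pilot is inconclusive, because it may contain no shifted line, so try more lines. If they almost never court giraulti females but sometimes court F1 females, continue below.

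3. Check that F1 females reveal the species difference. Males with the whole relevant giraulti chromosome should favor F1 over vitripennis females, and segment-free males should do the opposite.

4. Test all 24 lines with both F1 and vitripennis females, using a fresh male each time. Compare the two fractions courting within each line, for example by Fisher's exact test with a Holm correction across lines. Look for more courtship of F1 females. A simple drop relative to the control is not enough, because carriers may court less overall, as they do in the flies.

5. Attribute any reversal to the line at first, since its stock background could be responsible. Test independent, overlapping segments. An unclear result from a line that seldom courts leaves the hit unresolved.

Send a region to fine mapping once an overlapping segment confirms the reversal.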